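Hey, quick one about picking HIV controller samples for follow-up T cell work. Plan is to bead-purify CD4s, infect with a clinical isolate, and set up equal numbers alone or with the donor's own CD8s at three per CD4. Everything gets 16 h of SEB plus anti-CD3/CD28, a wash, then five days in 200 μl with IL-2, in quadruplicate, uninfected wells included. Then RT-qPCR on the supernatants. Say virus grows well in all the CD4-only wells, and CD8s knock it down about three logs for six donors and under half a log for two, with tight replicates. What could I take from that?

If I imagine these picks turning out wrong despite clean controls, the step I go back to is the stimulation. SEB and anti-CD3/CD28 activate CD8s regardless of specificity, and the cocultures start with four times as many cells. Crowding, competition for IL-2 or chemokine release might lower virus output, and neither CD4-only wells nor uninfected supernatants would reveal that.

For this to explain the result, though, simply adding stimulated CD8s would have to cut output a thousandfold. Two donors get the same excess and the same stimulation, yet lose less than about threefold. Provided their CD8s were viable, that argues strongly against a large effect built into the coculture. Good growth in every CD4-only well also excludes poorly infectable targets, and leftover inoculum RNA would tend to shrink the measured suppression.

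The subtler possibility is that donors differ in their response to the stimulus, for example in SEB-directed killing of class II-positive CD4s. That could contribute, but SEB engages only some Vβ families and the exposure ends with a wash at 16 hours. It would have to differ enough to open a gap of over 300-fold between donors. In HIV controllers, I find real differences in antiviral CD8 function more likely, although this readout alone doesn't establish antigen specificity or distinguish killing from soluble inhibition.

I'd take it that six donors have strong CD8-mediated suppression of this isolate and two have little under these conditions. I'd prioritise the six for the T cell work, where peptide responses and HLA class I blocking can establish what is being recognised. I'd keep the two as informative comparators, since they may control HIV by another route, or through CD8 responses that this isolate and a blood sample don't capture.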